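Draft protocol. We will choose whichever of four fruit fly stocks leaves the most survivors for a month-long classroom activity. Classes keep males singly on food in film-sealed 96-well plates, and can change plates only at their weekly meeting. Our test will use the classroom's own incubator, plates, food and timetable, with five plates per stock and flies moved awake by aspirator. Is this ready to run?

Comments. Harm from repeated anaesthesia is the obvious worry, but these flies are moved awake.

More interesting is that different stocks face a single regime, which can understate the ability of those that it suits poorly. With weekly changes of sealed wells, some strains die early, probably from condensation, so a study of ageing would need fresh plates every 2–3 days.

For that to mislead, however, the ranking must be applied beyond the conditions that produced it. Here the test conditions are the conditions of use. Droplets may well kill some flies, but they would do so in class too, and those deaths rightly count against a stock. Go ahead as drafted.

1. Load five plates per stock.
2. Change them weekly for the month.
3. Choose the stock with the highest proportion still alive.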